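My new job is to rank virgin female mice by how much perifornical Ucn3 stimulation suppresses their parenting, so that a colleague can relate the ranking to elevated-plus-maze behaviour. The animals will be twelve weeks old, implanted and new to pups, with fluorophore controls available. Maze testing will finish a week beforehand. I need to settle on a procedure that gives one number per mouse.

An individual score needs a reference value, and obtaining this one means letting a novice practise. Where practice makes a behaviour robust, careful baselining can remove the very sensitivity being measured. My susceptible mice would look resistant, and a real relationship with maze behaviour could disappear.

The evidence is thin, but just one unstimulated introduction to pups can produce parenting that these neurons no longer override, probably through learning. So my reference session belongs in the middle. I'll keep everyone pup-naive and run five-minute tests ON, OFF, ON, a day apart, treating controls identically and stopping at any bite.

Since the deficit is expected mainly in the last session, I'll calculate OFF minus second ON for fraction retrieved and for fraction of time in the nest with pups. For each, I'll subtract the control mean and divide by the pooled within-group standard deviation, then average the two. This score is unvalidated, so before handing over a ranking I'll check that it varies more in stimulated females than in controls and agrees with latency changes.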